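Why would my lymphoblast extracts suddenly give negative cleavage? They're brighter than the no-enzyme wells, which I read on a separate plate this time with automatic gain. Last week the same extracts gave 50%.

The separate plate with automatic gain is almost certainly the cause. The reader sets its gain from the brightest wells on each plate, so your two plates are on different scales. In an assay that measures remaining label, the no-enzyme wells normally set that scale. Without them, the reader turns up the gain until your partly cleaved samples look as bright as uncut substrate, or brighter, and the calculated cleavage goes negative.

If you still have the plates, reread both at one fixed gain, chosen to put the no-enzyme wells at about 70 to 80% of the maximum. Keep the read height and other settings identical too. The original files should list the gains, which is the quickest check.

The reread should give you one of three outcomes:

- If cleavage returns to about 50%, the extracts are fine. Treat those numbers as provisional, since the plates were coated and washed separately.

- If the samples are still brighter, suspect a difference between the plates in substrate loading, washing or reading buffer. Fluorescein, for example, dims considerably below about pH 7. Repeat with everything on one plate.

- If the samples roughly equal the controls, a plate difference is still possible, but the extracts may also have lost activity. Test a fresh aliquot beside purified enzyme or a reference extract.

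If the plates have gone, repeat the assay. Signal does not usually scale linearly with the gain setting, so a simple ratio won't rescue the data, and last week's controls can't stand in.

For the next run, put no-enzyme wells, blanks and a positive control on every plate, ideally in triplicate, and calculate cleavage within that plate. Give the no-enzyme wells the same volume of extract buffer as the samples, and save the fixed gain in the reader's protocol so that it doesn't revert to automatic.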